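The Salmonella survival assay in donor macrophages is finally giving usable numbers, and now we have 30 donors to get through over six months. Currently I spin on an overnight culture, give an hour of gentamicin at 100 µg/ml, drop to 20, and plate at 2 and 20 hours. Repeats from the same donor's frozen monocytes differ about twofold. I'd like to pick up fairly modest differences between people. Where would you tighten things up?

I'd start with the inoculum and with how donors are spread across runs. Overnight cultures vary in SPI-1 expression, which affects both uptake and macrophage death. Fix the medium, volume, aeration and hours of growth, start from single-use frozen aliquots, and opsonise with one lot of pooled human serum (10%, 20 minutes). Keep the MOI around 5 to 10 and plate every inoculum.

Next, count and reseed macrophages after differentiation, since variable recovery from thawing changes the real MOI. Reserve single lots of serum and M-CSF for all six months. Count nuclei in parallel wells at both times so that cell loss doesn't pass for killing.

I'd also lower maintenance gentamicin to 10 µg/ml, or less if supernatants stay sterile, because macrophages take it up by pinocytosis and it can lower intracellular counts. Salmonella can overgrow drug-free medium overnight, so you'll probably need some. Its effect inside the vacuole is uncertain, so compare once with well-washed, drug-free wells at about 8 hours, plating supernatants to check for regrowth.

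Run donors in randomised batches, each with a vial from one large reference donor bank. Aim for three independent thaws per donor on different days, with triplicate wells. Analyse the log ratio of 20-hour to 2-hour counts with donor and run in a mixed model.

Before committing, try four donors on three days to estimate the remaining noise. If repeats have a standard deviation of 0.15 log10, three runs give each donor a standard error of roughly 20%. That can support comparisons between groups, but won't reliably rank similar individuals.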